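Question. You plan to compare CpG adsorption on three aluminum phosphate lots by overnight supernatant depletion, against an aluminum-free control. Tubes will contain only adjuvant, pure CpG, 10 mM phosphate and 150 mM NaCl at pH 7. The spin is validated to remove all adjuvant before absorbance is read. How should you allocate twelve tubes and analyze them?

Model answer. Light scattering by leftover particles is the obvious worry, but the validated spin disposes of it.

Binding is obtained by difference, so a second route out of solution would inflate it however many replicates were run. Total sulfur similarly overstates thiol grafting to chitosan on gold when some thiol binds the metal instead. For CpG, 0.05% LDAO can supply that route, probably by invisible precipitation, even in neutral saline and in aluminum-free controls. Reports conflict, so mixtures containing it need checking.

That loss requires detergent, and these tubes contain none. Use three independently prepared tubes per lot and three controls, all processed together. Calculate each bound fraction as 1 − (supernatant concentration/mean control concentration). Compare the lots by one-way analysis of variance, and report their differences with confidence intervals.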